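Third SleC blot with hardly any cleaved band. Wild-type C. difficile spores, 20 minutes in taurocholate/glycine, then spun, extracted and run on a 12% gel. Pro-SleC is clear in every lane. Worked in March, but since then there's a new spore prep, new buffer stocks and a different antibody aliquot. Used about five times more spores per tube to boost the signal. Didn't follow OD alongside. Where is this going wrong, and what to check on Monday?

Most likely the spores aren't germinating much. Clear pro-SleC shows that extraction, transfer and antibody are basically working, and a polyclonal that sees the precursor should see the cleaved form too. I'd consider these causes, in order:

- The new prep may be slow or dirty. Preps vary, and 20 minutes may be too short for this one. Check that it's over 95% phase bright with little debris, repurify through 50% HistoDenz if needed, and incubate longer.
- One of the new stocks may be off. Check that the complete mix is around pH 7.5, and remake it with fresh taurocholate and glycine, checking the bile salt label. Make sure no EGTA or EDTA got into the stocks or spore washes, since germination seems to need trace calcium even with glycine, and a few micromolar chelator can inhibit it.
- The extra spores may be hurting you. They bring more debris and clumping, and an overloaded pro-SleC band can swallow the cleaved one only a few kDa below. Go back to the March amount.

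On Monday, run an OD600 assay before another blot. Start at about 0.5 at 37 °C and follow for an hour in your current mix, fresh mix, current mix plus 1 mM CaCl2 (phosphate-free), and BHIS with 1% taurocholate. Include a no-germinant control, a tube at your higher spore density for microscopy, and March spores if any remain. Expect a drop of roughly 30 to 50% and phase-dark spores.

If the fresh mix restores germination, it's the stocks. Rescue by calcium alone is less telling, since 1 mM both swamps a chelator and speeds up a slow prep. If the new spores lag even in BHIS, make another prep. If only the dense tube stays bright, it's the spore load.

Once they germinate, blot samples from 0, 20 and 60 minutes, running the gel longer to separate the bands. Add concentrated sample buffer directly to the whole suspension and boil, since spinning can lose SleC released into the supernatant. If phase-dark spores still show no cleaved band, try the old antibody aliquot or borrow a working one, with a March extract as a positive control if you have it.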